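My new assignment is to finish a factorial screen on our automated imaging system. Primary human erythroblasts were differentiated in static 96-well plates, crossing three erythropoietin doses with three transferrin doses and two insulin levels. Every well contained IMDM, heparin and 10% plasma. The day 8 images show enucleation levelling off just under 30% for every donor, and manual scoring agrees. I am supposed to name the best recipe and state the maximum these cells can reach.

Calling that plateau the cells' maximum could understate day 8 enucleation about twofold. The screen never varied the base. IMDM has different nutrient and salt levels from blood, and 10% plasma does not make up for that, so every well may share one constraint. Accurate imaging cannot reveal it.

My next plate needs base medium as a factor. I will seed at least three donors at one density in both IMDM and human plasma-like medium (HPLM). Each well gets 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum, with changes on days 3 and 6. HPLM needs no further supplements.

On day 8, I will score CD235a-positive, DRAQ5-negative cells, reject free nuclei and check cytospins. I will rank conditions by viable count × enucleated fraction ÷ input cells, since HPLM should increase cell numbers too.

That expectation has little independent confirmation, so my plate must decide. Meanwhile, I will label the plateau as specific to IMDM on day 8 and flag the base as its likely cause.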